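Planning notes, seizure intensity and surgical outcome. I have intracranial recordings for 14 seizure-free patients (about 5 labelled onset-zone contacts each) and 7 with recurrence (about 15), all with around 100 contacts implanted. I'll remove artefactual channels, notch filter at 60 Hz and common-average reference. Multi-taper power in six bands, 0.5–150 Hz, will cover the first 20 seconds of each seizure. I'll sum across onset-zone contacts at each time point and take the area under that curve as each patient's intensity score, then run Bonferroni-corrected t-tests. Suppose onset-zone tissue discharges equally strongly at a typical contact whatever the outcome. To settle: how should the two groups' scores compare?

Let's give a typical onset-zone contact an area under its power curve of P, the same in both groups, and follow it through. We sum across contacts, so a seizure-free patient scores about 5P and a patient with recurrence about 15P. Integrating over the same 20 seconds preserves that ratio, so the number of labelled contacts goes straight into our score.

Could the common-average reference cancel it? If the onset contacts discharge in perfect synchrony and the rest are quiet, we subtract 5% of their amplitude in one group and 15% in the other. Squaring gives about 90% and 72% of the original power, which only brings our threefold ratio down to roughly 2.4. With less synchrony, we stay closer to three.

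So we should expect the recurrence group to score roughly 2.4 to 3 times higher across the bands, despite identical intensity per contact. The t-tests may well be significant, and Bonferroni correction won't remove a bias built into the score. To measure intensity, we should average across each patient's retained onset-zone contacts, preferably leave those contacts out of the reference, and analyse contact count separately. Under our supposition, the groups should then score about the same.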